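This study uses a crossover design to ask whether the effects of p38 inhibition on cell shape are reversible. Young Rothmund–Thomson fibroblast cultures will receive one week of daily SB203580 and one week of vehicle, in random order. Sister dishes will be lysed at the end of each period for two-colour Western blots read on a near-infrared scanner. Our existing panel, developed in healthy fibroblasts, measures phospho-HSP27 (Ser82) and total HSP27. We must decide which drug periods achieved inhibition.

HSP27 Ser82 phosphorylation can persist in Rothmund–Thomson fibroblasts after p38 is blocked, even though it declines in healthy cells. More precise scanning cannot correct that. We will therefore classify periods by probing for total MK2, p38's direct substrate, with 45–50 kDa well resolved. A drug period passes when the upper, activated band seen under vehicle disappears and the lower band remains. Pairs lacking a vehicle doublet are inconclusive. We will report upper/(upper + lower) descriptively, as no cutoff is validated. Because the evidence is sparse, we will compare both markers in every strain.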